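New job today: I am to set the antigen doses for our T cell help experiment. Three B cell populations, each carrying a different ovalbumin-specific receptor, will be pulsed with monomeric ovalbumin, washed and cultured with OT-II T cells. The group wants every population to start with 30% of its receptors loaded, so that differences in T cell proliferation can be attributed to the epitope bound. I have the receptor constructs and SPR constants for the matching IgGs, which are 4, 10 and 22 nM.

Most people would rearrange occupancy = C/(C + KD), get C = 0.43 × KD, and send off three doses. That assumes each receptor behaves like its soluble IgG. Even with monomeric antigen and matched expression, a clone that looks weaker by SPR can load more fully and retain antigen far longer on a cell. I might give the best collector the largest dose, and we would call the result an epitope effect.

So my doses have to come from curves measured on the B cells.

First I'll express the three membrane receptors and a nonbinder in the same cell background. I'll label surface immunoglobulin with a Fab so that nothing is crosslinked, and use one narrow gate throughout.

Next I'll titrate singly biotinylated ovalbumin from subnanomolar levels until binding levels off. I'll repeat that with unlabeled protein and a noncompeting detection antibody for each clone, using the same quick, timed washes as in the real pulse. Signal above background, divided by its value at saturation, gives the loaded fraction. Where each curve crosses 0.30 is my dose, whatever SPR predicts.

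I also need retention, since equal loading may not stay equal. I'll load labeled ovalbumin, flood with unlabeled, and fit signal = background + amplitude × exp(−koff × t). Each half-life, 0.693/koff, goes beside its dose. If they differ widely, the group must know that epitope isn't the only variable.

For a functional check, I'll preload low-nanomolar biotinylated antigen, add avidin and record calcium, with anti-IgM as the positive control. I won't compare clones by their response to a huge soluble dose, which needn't track capture. If we later move into mice, I'll check loading on transferred cells there too.

The order may turn out unchanged. Such reversals rest on very few clones, their cause is unsettled, and membranes don't necessarily improve binding. My own curves will show what holds for these three.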